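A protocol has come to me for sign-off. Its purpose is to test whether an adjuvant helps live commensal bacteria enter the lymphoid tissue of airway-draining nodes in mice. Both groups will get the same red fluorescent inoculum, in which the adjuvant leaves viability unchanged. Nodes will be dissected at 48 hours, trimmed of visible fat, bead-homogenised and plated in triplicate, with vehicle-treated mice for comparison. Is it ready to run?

Most people would ask whether the adjuvant kills the inoculum, but its viability is unchanged. I keep returning instead to the step from "found together" to "found within". When a method cannot separate a structure from its immediate neighbours, their contents get added to its own, and the association looks stronger than it is.

I remember this from membrane imaging. A protein on the rim of a clathrin-coated pit can seem to belong to the caveola, a different kind of pit, next door. Labelling the clathrin too shows whose protein it is.

My neighbours are the capsule and the lymphatics clinging to it, which fat trimming will leave behind. An adjuvant that merely increased drainage could raise the counts, and we would announce improved entry. The vehicle group wouldn't expose that.

So it isn't ready. Even when nearly all the bacteria remain outside the lymphoid tissue, the plates can show hundreds to a thousand colonies. I'll keep the cultures and add imaging mice to both groups. Their nodes, with adjacent tissue left on, get 24 hours each in 4% paraformaldehyde and 30% sucrose at 4°C. Then I'll cut 10 µm sections at several depths, stain B220 and CD3, and count bacteria by compartment right out to the margins. The adjuvant's claim will rest on those in the B and T zones.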